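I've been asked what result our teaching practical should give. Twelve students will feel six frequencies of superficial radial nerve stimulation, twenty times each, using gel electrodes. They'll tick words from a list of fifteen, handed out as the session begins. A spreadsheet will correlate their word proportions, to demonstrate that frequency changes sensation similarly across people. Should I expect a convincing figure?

These observers will each be deciding what the labels mean. In that circumstance a common change gets scattered over different labels, and comparing like-named entries recovers only part of it.

So I expect a figure that could be quite poor. One student's "thumping" may become "whirring" exactly when another's "ticking" becomes "tingling", and the class would go home believing that they disagreed. Taking away word averages would leave those switches just as unmatched.

I'll have the spreadsheet work out distances between frequencies for each student, then correlate those. Euclidean distances straight from the proportions will do, since reducing to principal components first changes them little. Six frequencies give fifteen distances, with the diagonal zeros excluded. Agreement should rise, though I can't promise how far. We'll display the mean pairwise r for distances next to the one for words.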